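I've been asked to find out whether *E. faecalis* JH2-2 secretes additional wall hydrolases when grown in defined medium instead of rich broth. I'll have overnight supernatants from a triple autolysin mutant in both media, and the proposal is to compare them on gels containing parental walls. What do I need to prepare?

I need more than those walls, because they miss AtlE in this strain. It shows up on autoclaved, poorly cross-linked Δ*ponA* Δ*pbpF* Δ*pbpZ* cells after 72 hours of renaturation. I can't assume cross-linking is the reason, since preparation and incubation might suffice.

So I'll autoclave that JH2-2 mutant and its parent, acid-strip half of each, and wash them. Stripping cuts both ways in suspension, helping some enzymes while leaving AtlE unable to digest. Both supernatants will go on all four substrates, and I'll book the incubator for three days.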